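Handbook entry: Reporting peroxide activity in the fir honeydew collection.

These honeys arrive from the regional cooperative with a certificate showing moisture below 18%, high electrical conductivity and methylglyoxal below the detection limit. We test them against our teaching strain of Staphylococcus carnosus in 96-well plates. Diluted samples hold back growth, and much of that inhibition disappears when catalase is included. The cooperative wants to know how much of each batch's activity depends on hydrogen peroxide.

A hasty result based on final turbidity would score a delayed culture as unaffected, while a short run would score it as fully inhibited. Full curves avoid both errors.

The catalase comparison itself can be read normally here. It can overstate peroxide in honeys rich in methylglyoxal, whose inhibition catalase may also weaken, and those need matched methylglyoxal controls. These batches have none detectable, so ordinary subtraction applies.

1. Prepare each honey at 1–32% w/v, with and without catalase. A wide series locates the active range, where you can add intermediate doses.

2. Use the least catalase that clears a peroxide spike in honey. This confirms that the enzyme works in the sample without adding needless protein.

3. Include untreated, catalase-only and sugar-only wells. These establish normal growth and show any effect of the enzyme or the sugar.

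4. Inoculate about 1,000 cells/mL and record optical density for 24 hours. A consistent inoculum makes timings comparable.

5. Interpolate when each well reaches 10% of the untreated maximum, after blank correction. Record wells that never cross as over 24 hours and leave them out of the subtraction, since their delay is unknown.

6. Subtract the crossing time of broth with the same catalase treatment to obtain the delay, D. This removes the time that growth takes anyway.

7. At each concentration, calculate P = D(honey) − D(honey + catalase), and report P/D(honey) as the approximate peroxide share. Give the replicate error, because a small difference may be noise.

8. If wells either grow promptly or never grow, compare minimum inhibitory concentrations with and without catalase instead. This pattern can occur in such honeys and leaves little delay to measure.

9. Measure peroxide production in the diluted honey as an independent check. Call any remaining inhibition non-peroxide activity, because this assay does not identify its source.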